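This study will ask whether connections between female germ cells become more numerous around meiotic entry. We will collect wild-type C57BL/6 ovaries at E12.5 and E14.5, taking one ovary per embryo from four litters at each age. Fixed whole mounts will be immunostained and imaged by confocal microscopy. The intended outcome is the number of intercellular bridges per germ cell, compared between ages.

**Outcomes.** We will report RacGAP rings per germ cell and TEX14 rings per germ cell with equal prominence. TEX14 labels approximately half of RacGAP rings at E12.5 and approximately 90% at E14.5. Defining a bridge by TEX14, alone or together with RacGAP, halves the earlier count and yields a developmental increase that is absent from RacGAP counts.

**Staining and imaging.** Every ovary will be co-stained for RacGAP, TEX14 and VASA. Stacks will be collected at 0.5 µm z-steps with identical settings for both ages.

**Scoring.** In three optical sections 10 µm apart, we will separately count germ cells, RacGAP-positive rings and TEX14-positive rings, noting which rings carry both markers. Only rings between VASA-positive cells will qualify. A written rule for partial TEX14 labeling will be set beforehand and applied throughout.

**Calculation.** Counts will be summed over the three sections of each ovary. Each ring total will be divided by the germ-cell total. The TEX14 share will be the number of double-positive rings divided by all RacGAP rings.

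**Quality control.** If shares are far from half at E12.5 or 90% at E14.5, we will review staining and embryo staging before proceeding. An unexpectedly high early share needs attention, because weak RacGAP staining can hide rings that lack TEX14.

**Interpretation.** Such rings will be called "RacGAP-only rings." If they are young bridges awaiting TEX14, the rise reflects maturation. If they are midbodies that vanish as mitosis ends, it could reflect a real gain in lasting connections. Co-staining does not separate these possibilities, and the counting method has not been tested against a direct measure of connectivity, so RacGAP will not be treated as the true count.

**Reporting.** We will show both counts and the share at each age, and state our conclusions as changes in marker-positive rings, without inferring a connectivity change from either count alone.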